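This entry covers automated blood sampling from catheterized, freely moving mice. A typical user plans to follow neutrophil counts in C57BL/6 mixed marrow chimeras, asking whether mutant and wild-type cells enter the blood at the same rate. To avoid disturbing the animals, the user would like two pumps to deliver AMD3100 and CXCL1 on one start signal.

The usual program starts both pumps together, but receiving these drugs at once rapidly kills reconstituted mice, even those carrying only wild-type marrow. Mice dosed in turn look unaffected. My own suspicion is that timing makes the difference, though I would not rule out route.

1. Ask whether CXCL1 alone will do. It lifts wild-type neutrophil counts around eightfold and avoids the pairing.
2. If both are needed, inject AMD3100 by hand at 5 mg/kg intraperitoneally. Moving it to the venous line would depart from the tolerated schedule.
3. Deliver CXCL1 intravenously at 40 µg/kg after 20 minutes. Lock the delay into the program so that later users cannot trim it.
4. Test a few mice first, because what one lab sees with this pair is not always what another sees. Include vehicle and single-drug groups, remain at the cages, and follow approved humane endpoints.
5. Sample before dosing and at 1, 2 and 3 hours to see whether the second drug adds anything.
6. Release the program for the cohort if the mice stay well and the pair beats each drug alone. Otherwise, revise the dosing and retest.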